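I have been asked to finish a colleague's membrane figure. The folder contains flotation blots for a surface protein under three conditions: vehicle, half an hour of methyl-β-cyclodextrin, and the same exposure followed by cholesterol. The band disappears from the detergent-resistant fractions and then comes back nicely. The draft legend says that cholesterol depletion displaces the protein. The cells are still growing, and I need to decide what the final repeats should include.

Nothing in this folder measures a lipid, so the word "depletion" rests entirely on the rescue. Yet added cholesterol could reorder a membrane that had lost something else. A cholesterol kit alone won't settle it, since gentle cyclodextrin exposure can strip phosphatidylcholine and sphingolipids without visibly changing total cholesterol. Labs disagree about how much of each comes out, so I need to look in our line.

I'll do three independent repeats with parallel dishes for lipids, adding a time-matched recovery without cholesterol. From detergent-free membrane pellets I'll assay protein and cholesterol, then run chloroform and methanol extracts on thin-layer plates with phosphatidylcholine and sphingolipid standards, keeping densitometry linear. Each loss will be 1 − treated/vehicle per milligram of protein. Percentages of total lipid would let one falling class inflate the rest.

The legend is supported if only cholesterol drops and add-back returns both it and flotation to baseline. If other lipids drop, I'll write "cyclodextrin-sensitive and reversed by cholesterol loading" and propose reducing cholesterol synthesis as a separate test.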